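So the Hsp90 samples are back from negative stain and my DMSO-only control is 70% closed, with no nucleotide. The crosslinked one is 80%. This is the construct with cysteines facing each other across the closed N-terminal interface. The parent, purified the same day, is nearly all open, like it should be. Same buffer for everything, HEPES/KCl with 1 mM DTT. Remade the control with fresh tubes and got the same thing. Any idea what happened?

Most likely your cysteines have formed a disulfide, trapping the closed state without crosslinker. They're held close together, and 1 mM DTT, or even 10 mM, may not keep them reduced, especially once it has aged.

Block an aliquot with 20 mM NEM before denaturing, then run it with and without reductant beside the parent. A dimer that disappears on reduction confirms the disulfide. Include the crosslinked sample, since much of its 80% could be disulfide too.

The DTT needed varies, so try 10, 25, 50, 100 and 150 mM, fresh, for an hour at room temperature and check reopening by negative stain. Treat crosslinked protein alongside, since bismaleimide links resist DTT. Keep the lowest effective concentration in both through grid preparation, or the disulfide may reform. For new crosslinking, reduce likewise, desalt into degassed buffer with EDTA and crosslink immediately.

If it stays closed when the gel shows full reduction (acid-precipitate first so DTT doesn't consume the NEM), the substitutions themselves probably favour closure, and I'd choose another pair.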